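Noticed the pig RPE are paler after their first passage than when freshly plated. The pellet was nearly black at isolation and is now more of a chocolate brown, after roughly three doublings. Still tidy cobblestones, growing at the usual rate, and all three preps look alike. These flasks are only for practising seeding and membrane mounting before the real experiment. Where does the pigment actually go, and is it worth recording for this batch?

The pigment is mostly still there, shared among more cells. RPE make most of their melanin before birth, and adult cells make very little in ordinary culture, so each division splits the existing melanosomes between the daughters. After three doublings, the average cell has about an eighth of its original load. The first pellet also tends to contain free granules from broken cells, which wash away with medium changes.

Going from nearly black to chocolate brown is therefore just what you'd expect. With tidy cobblestones, normal growth and three preps behaving alike, there is nothing to correct. They will get paler with further passages, and cells that have divided less may remain as darker patches.

For practice flasks, one notebook line is plenty, such as "P1, about three doublings, pellet chocolate brown, cobblestone morphology, all three preps similar." There's no need to measure melanin. For the real experiment, seed densely and compare cells at the same passage, so differences in division history don't look like effects of the membrane.

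Meanwhile, the remaining pigment is handy for practising: against a white background, it can help you spot uneven coverage or patches scraped off during mounting.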